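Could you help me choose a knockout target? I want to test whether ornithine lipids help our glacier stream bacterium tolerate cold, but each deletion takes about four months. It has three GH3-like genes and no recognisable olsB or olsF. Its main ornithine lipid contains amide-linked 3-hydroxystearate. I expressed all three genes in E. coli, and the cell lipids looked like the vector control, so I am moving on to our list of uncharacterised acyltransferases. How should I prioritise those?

Keep the three GH3-like genes at the top for now. Such enzymes can be fully functional yet make nothing you can detect in intact E. coli, so you risk spending months deleting the wrong gene. Limited free fatty acid might be responsible, but this is unconfirmed. Adding it to cultures is unreliable because uptake converts it to acyl-CoA.

Assay broken cells instead, and buy palmitate and stearate along with 3-hydroxystearate. The acid your lipid points to may give by far the weakest signal.

Prepare cell-free extracts near 1.5 mg/mL protein from all three strains and the control. Give each acid its own tube, drying 10 µL of a 200 mM solution together with 100 µL of 0.1% Triton X-100. Resuspend in Tris and sonicate for 20 minutes. Make up to 200 µL so that you have 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine. Try 1 mM, though that concentration hasn't been validated.

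Leave the tubes at 30°C for 30–60 minutes, add 500 µL methanol and 250 µL chloroform, and finish a Bligh–Dyer extraction. Pool several matching organic phases for LC-MS. Calculate neutral products as acid plus ornithine less 18.011, which gives a protonated ion at 371.327 for palmitate. With hydroxystearate, look also for two-chain products formed with help from host enzymes.

Trust only signals that your vector extract lacks and that largely disappear when you omit ATP, magnesium or fatty acid in turn. My advice derives from one enzyme, so explore other chain lengths and amino acids. If a hit has a nearby α/β-hydrolase, add lysate containing it and see whether hydroxystearate now yields mostly mature lipid.

Delete the best-supported gene, and verify that the mutant has lost the lipid before starting your cold experiments.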